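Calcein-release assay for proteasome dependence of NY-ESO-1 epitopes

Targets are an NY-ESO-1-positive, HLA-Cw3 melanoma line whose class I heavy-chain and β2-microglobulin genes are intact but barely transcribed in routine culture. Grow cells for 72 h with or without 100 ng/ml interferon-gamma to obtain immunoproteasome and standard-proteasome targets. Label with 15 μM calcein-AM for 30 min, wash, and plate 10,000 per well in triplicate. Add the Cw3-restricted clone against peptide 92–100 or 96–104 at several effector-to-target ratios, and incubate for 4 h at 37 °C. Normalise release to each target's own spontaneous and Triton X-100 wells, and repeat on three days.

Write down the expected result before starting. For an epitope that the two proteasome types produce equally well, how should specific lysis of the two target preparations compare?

Calcein release reports killing, which requires the epitope to be both produced and displayed on HLA-Cw3. Interferon-gamma induces class I heavy chain, β2-microglobulin and TAP as well as immunoproteasome subunits. Because this line barely transcribes class I, untreated cells will display very little peptide, however well they make it. Spontaneous and Triton wells do not correct for that.

Expect much greater lysis of treated targets, with untreated targets near background, even for an equally produced epitope. This would falsely suggest immunoproteasome dependence. Instead, compare interferon-treated targets with and without immunoproteasome subunit knockdown, confirming similar surface class I and similar lysis after pulsing with titrated peptide.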